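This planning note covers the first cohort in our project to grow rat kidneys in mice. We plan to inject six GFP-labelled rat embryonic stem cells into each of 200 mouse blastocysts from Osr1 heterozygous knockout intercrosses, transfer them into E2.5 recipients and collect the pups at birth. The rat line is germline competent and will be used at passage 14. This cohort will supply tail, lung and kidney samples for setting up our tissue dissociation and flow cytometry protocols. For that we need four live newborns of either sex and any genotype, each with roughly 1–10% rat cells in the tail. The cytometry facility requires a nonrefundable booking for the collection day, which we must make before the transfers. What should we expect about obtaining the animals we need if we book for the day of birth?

We need only four pups from 200 blastocysts, so let's see whether anything could use up that margin.

The cross costs us some embryos. Osr1 nulls generally die in midgestation with heart defects as well as absent kidneys, and we can't assume rat cells will rescue them. But they make up only a quarter, leaving 200 × 0.75 = 150 wild-type or heterozygous embryos. These suit our purpose and will have kidneys to dissociate, although probably with few rat cells in them.

The rat cells could also work against us, since heavy contribution tends to cause malformation and embryonic death. Better engraftment could therefore mean fewer pups. However, that selection leaves mostly low-level chimeras, which are what we want. Conversely, rat cells could be outcompeted and leave the tails below 1%. Germline competence doesn't guarantee performance in a mouse, but it supports the line's quality, and neither six cells nor passage 14 suggests a problem.

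As planning assumptions, if 25% of those embryos reach live birth and a quarter of the pups fall within our range, we get 150 × 0.25 × 0.25, or about nine. Dropping both rates to 15% gives 150 × 0.15 × 0.15, or about three, so a generally poor run could leave us short.

Could we get the pups but miss the booking? Development follows the recipient's clock, putting birth about 17 days after transfer. Embryo losses could leave small litters, which tend to deliver late and are more vulnerable to cannibalism. Having many recipients spreads that risk, but our useful pups might still be split across two days. Since we needn't rear them, we can collect overdue ones surgically.

We should expect to get our four newborns, and I'd put our chances at roughly 80–85%, as a judgement, with this line's contribution the main unknown. Let's book the expected birth day and deliver any remaining litters by caesarean that morning.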